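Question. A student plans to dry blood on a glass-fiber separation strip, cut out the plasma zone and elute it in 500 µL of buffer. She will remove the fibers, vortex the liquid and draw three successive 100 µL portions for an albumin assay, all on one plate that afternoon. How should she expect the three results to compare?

Model answer. Calibration differences between runs are no concern, since the portions share a plate. Taking successive parts of a specimen can, however, manufacture a trend if their makeup differs. Pooled lung-function references probably suffer this way, with a changing ancestry mix posing as an effect of age.

That requires an uneven source. The dry strip is one: its first 5 mm past the red cells can yield nearly double the protein per area, which is why strip comparisons use a 5 to 20 mm piece and total-protein normalization.

Her portions come from one mixed solution, which retains no record of position. They should agree within pipetting and assay error, so she can draw them as planned and average them.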